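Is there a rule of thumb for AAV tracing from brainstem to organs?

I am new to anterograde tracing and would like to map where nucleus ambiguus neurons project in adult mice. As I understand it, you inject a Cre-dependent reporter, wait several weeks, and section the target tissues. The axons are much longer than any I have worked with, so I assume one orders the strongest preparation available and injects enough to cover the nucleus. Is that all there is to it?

For this target, you should start with much less virus. The nucleus lies in the ventrolateral medulla, among circuits for breathing, swallowing and blood pressure. Mice given AAV there can recover well and then deteriorate suddenly two to three weeks later, while tracing requires three to four. The mechanism is unknown.

The reported workaround is to bring an AAV9-CAG reporter down to roughly 1–2 × 10¹² vg/ml, typically with one part stock to nine parts cold sterile PBS. Make three injections of 50 nl, spaced about 300 µm along the nucleus. Multiplying titer in vg/ml by volume in nl and by 10⁻⁶ gives the dose, here 1.5–3 × 10⁸ vg per side. That can label axons as far away as the cardiac ganglia, provided you immunostain the sections for the reporter. If they look faint, improve the staining first.

These figures are starting points, with no dose-response curve behind them. Try every new vector or lot over the entire survival time. Agree on humane endpoints, monitor weight, breathing and activity every day, and go lower if animals decline late.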